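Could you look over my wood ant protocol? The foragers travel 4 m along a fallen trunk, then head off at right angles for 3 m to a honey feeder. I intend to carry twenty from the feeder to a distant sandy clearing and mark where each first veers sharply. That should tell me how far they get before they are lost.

The corner at the end of the trunk matters most here. Desert harvesters, Veromessor pergandei, displaced from right-angled trails with 2–3 m legs veer early onto roughly the nestward leg's bearing, and scatter only after another turn. That is reason to check whether your veering ants are really lost.

Follow each beyond its second turn, allowing more than five minutes for your longer route. Divide tracks wherever a turn exceeds 60° and holds for at least 20 cm. Take each second segment's heading from its own start and apply a Rayleigh test, Z = nr², for n ants with mean resultant length r. If headings cluster, compare their mean's 95% confidence interval with the trunk's inbound bearing, and check individual headings against the direct line to where the nest would be.

To claim retracing, release about 15 nestmates each from a straight route and two distinctly angled routes in that clearing. Headings should follow the inner leg as its angle changes.

Mark an ant as probably searching only from the segment where headings scatter or lead back towards release.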